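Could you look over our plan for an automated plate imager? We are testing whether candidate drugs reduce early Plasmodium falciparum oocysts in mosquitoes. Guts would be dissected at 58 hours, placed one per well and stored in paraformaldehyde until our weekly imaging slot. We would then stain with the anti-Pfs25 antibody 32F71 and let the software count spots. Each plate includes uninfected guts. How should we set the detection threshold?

Most people would set it just above the uninfected wells, but those cannot reveal lost staining. Clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, and fixed oocysts may fail too, leaving every well blank regardless of the drug.

First split guts from a known infected, untreated batch and compare unfixed staining with your storage procedure. Unless fixation passes, stain intact, unfixed guts with FITC-32F71 in PBS without detergent, wash and image promptly within containment. Set the threshold using both infected and uninfected guts, and retain mosquitoes for day 10 counts.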